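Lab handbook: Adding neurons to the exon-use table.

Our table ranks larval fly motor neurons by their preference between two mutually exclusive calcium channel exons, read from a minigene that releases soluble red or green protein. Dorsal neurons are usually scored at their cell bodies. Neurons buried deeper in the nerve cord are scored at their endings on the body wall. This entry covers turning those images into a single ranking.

The scoring site changes with the neuron. Terminals can exaggerate the dominant exon's lead relative to somata, creating false rankings. Evidence covers one gene, so check yours.

1. Image both sites with both color assignments, because brightness also affects ratios.
2. For exons A and B, calibrate each site as B:A = sqrt(R1 × R2), which cancels detection efficiency. R1 and R2 are the two constructs' B/A intensity ratios.
3. Compare their terminal-to-soma shifts, because color artifacts reverse direction while exon-linked shifts persist.
4. Rank within one compartment, since no general conversion exists.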